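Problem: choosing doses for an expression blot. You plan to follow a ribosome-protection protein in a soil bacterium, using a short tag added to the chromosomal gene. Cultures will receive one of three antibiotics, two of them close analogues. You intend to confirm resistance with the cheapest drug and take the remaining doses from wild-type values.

Remedy: Measure minimum inhibitory concentrations (MICs) for parent, tagged and knockout strains on all three drugs, in replicated twofold series. A tag can spare resistance to one drug while cutting resistance to its analogue about eightfold, so wild-type doses might overwhelm your strain.

Parent MIC divided by tagged MIC gives the cost. Tagged MIC divided by knockout MIC gives the remaining protection, which cannot establish normal induction. For intermediate resistance, compare tagged and parental transcript induction at several subinhibitory doses. If they disagree, try another tag. Otherwise, try keeping the strain, dosed from its own growth and blots.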